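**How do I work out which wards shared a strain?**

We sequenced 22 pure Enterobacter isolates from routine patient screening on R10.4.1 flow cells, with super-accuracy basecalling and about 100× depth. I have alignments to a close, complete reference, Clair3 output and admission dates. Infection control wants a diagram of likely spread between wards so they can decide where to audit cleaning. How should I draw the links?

**Best answer:** People usually link patients by Clair3 distances, but `--haploid_precise` can silently drop real SNPs mislabelled as heterozygous, distorting those links. Admitting every heterozygous call adds more errors than it fixes, and rechecking only Clair3's sites misses SNPs lost from every carrier.

Run BCFtools on the same alignments, filter each caller separately and pool their sites. Recount every site in every isolate, assigning N unless both strands show a clear majority. Draw links that both callers support and the dates allow, and check borderline ones against polished assemblies.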